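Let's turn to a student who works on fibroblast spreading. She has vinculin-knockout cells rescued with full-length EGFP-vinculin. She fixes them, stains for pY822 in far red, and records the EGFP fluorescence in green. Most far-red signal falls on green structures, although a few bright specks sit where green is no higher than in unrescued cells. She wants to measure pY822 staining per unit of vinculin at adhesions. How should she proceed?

She should outline adhesions in green, subtract background from both channels, and divide far red by green within those outlines. You would hesitate if green came from V9131 or V4505 in fixed developing heart, because those antibodies miss cytoplasmic pY822, perhaps through a hidden epitope. But her cells' only vinculin carries its own fluorescent tag, and no antibody has to bind for us to see it. Real phospho-vinculin should therefore come with green signal. She can leave out the unmatched specks as probable background and report the usual relative ratio.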